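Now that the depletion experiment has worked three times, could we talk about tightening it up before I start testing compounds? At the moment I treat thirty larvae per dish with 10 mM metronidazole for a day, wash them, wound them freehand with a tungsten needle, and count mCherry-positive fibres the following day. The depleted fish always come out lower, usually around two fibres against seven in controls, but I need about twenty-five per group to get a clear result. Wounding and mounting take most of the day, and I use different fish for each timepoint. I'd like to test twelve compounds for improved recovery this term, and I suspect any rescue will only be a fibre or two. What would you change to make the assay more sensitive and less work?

I would standardise the wound and follow each fish over time, but first check that the fibres you count are new. Needle-damaged fibres can briefly turn red, probably by taking up mCherry released by ablated cells, and one day is early for regeneration. Your depletion effect may be sound, or even underestimated, yet those two remaining fibres could be uptake, so a compound that alters membrane leakiness could look like a rescue.

Run one pilot with far-red dextran injected before wounding, imaging the same myotomes in depleted and control fish before injury and at 3, 24, 48 and 72 hours. Count only fibres that gain lasting label from about one to two days, setting that window from the controls. Exclude those already red before injury, and those that turn red within hours and then fade, which should also be dextran-positive. If these are common, try a day of washout before wounding, and confirm new muscle with EdU.

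Then I would make these changes:

- Wound the same somite, level with the cloaca, using a micromanipulator with a fixed depth. A laser is better if you have one. Record wound size as a covariate.
- Line larvae up in moulded agarose grooves for wounding and imaging, then house them singly in 48-well plates so you can reuse them across timepoints.
- Sort for similar reporter brightness, use fresh metronidazole in the dark, and check depletion by counting intact mononucleate precursors before randomising to compounds.
- Score at 48 or 72 hours if the pilot shows better separation. Measure new fibre volume as well as number, blinded and with a fixed script.

Sample size is the main obstacle. If you really need 25 fish to detect five fibres, the same noise means roughly 150 per group for two fibres and 600 for one. Halving the standard deviation cuts those numbers fourfold, so recalculate after the pilot.

For this term, find a tolerated dose of each compound, then screen about 15 to 20 fish each, with a larger shared depleted vehicle group and undepleted controls every day. Add compounds after washout so they cannot simply block ablation. Treat that round as a ranking, and retest the best two or three in properly powered experiments across independent clutches.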